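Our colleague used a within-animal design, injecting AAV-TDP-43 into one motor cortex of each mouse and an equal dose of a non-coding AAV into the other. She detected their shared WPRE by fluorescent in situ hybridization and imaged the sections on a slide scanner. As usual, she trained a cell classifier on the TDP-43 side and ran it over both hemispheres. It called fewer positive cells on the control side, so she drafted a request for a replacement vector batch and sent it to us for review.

The request is premature, because these counts cannot show that the batch is weak. The classifier learned to recognize cell bodies filled with coding RNA. A transcript with no reading frame usually gives only a few spots, possibly through nuclear retention or quicker turnover, so the software may pass over transduced control cells. Sharing a brain and a slide does nothing to remove this difference, and TDP-43 toxicity cannot be counted on to offset it.

We recommend reanalysis. She should first view both sides at high magnification with DAPI, since the pattern has little published support that we can vouch for in these constructs. She should then adjust exposure and detection until isolated spots are captured, using uninjected brain to define background. On serial sections, she should draw a boundary around the labeled cells and report the fraction of motor cortex enclosed, regardless of brightness.

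Comparable territories would be consistent with successful injections on both sides. If she still doubts the batch, she can compare vector DNA between hemispheres in mice collected before neurons degenerate.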